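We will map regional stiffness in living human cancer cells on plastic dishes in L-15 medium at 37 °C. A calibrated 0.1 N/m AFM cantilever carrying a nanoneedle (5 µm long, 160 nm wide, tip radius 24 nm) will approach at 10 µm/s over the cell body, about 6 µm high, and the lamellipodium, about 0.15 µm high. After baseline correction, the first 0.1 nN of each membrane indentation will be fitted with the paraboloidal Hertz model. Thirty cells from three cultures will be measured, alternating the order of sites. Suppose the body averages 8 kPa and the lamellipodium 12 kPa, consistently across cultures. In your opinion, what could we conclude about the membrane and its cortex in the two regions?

Let's ask what else pushes back on our needle. The medium adds drag, but baseline correction removes most of it. The fast approach raises apparent stiffness, though we use the same speed at both sites. The needle could puncture the membrane, but that is unlikely at 0.1 nN.

That leaves the plastic, which both holds the cell and rigidly supports it. Assuming incompressibility, our Hertz fits imply indentations of roughly 130 nm in the body and 100 nm in the lamellipodium. We are pressing through 2% of the body's height but about two thirds of the lamellipodium's, although the model assumes an infinitely deep sample.

Does the narrow tip rescue us? Our contact radius is roughly 50 nm, a third of the lamellipodium's thickness. For an adherent layer, that inflates the apparent modulus by roughly 40 to 50%, against about 1% over the body. An identical 8 kPa material would therefore read around 11 to 12 kPa, in every culture.

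We cannot conclude that the lamellipodial membrane and cortex are stiffer, because the dish could explain essentially the whole difference. We should refit with a finite-thickness model using measured local heights, and expect most or all of the gap to disappear.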